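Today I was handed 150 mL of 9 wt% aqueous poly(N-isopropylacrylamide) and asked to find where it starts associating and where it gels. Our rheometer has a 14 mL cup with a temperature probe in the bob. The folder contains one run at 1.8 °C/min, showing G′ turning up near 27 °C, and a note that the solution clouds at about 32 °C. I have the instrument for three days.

My instinct says that 27 °C is too high because the liquid couldn't keep up. But the probe has to warm too, and if it trails the liquid, 27 °C could be too low. A 40-second delay relative to the liquid would hide 1.2 °C at that speed. Turbidity runs won't give me the sign, since they use another cell and thermometer.

Most of my booking therefore goes to ramps at 0.2, 0.4, 1 and 1.8 °C/min, all at 5 rad/s. Each gets an unused portion, because associations linger after cooling. I'll trust the onset only where the slowest runs agree. Other groups' experience is inconsistent and the probe explanation is only plausible, so I'll also put a thermocouple in the liquid.

Then I need the right label. If the upturn stays put between 1 and 30 rad/s, I'll report it as a pre-gel onset. Gelation could be a couple of degrees higher, with clouding later still. I'll locate it with sweeps at fixed temperatures, looking for tan δ to lose its frequency dependence.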